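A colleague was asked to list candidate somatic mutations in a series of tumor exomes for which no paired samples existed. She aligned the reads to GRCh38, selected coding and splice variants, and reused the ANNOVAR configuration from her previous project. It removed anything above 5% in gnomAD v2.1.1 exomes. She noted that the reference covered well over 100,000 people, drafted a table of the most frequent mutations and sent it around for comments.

Filtering against one large, familiar database is standard practice, but it fails whenever a common allele has no record there. The number of people sampled cannot repair such omissions. Polymorphisms found in most patients may pass straight through and head her table.

The release is the main thing to fix. She should be prepared for v4.0 exomes to remove something like a quarter more variants. The basis for that expectation is slim, and ancestry, build and quality filters may change it, so the revision should include her own measurement.

First, she should normalize the calls and reannotate them with current, ancestry-matched frequencies, without filling empty fields with zeros.

Second, she should drop every variant that tops 5% in any of gnomAD exomes, gnomAD genomes, ExAC, 1000 Genomes or a local population panel. The supplementary sources will probably add several percent beyond current exomes, and a local panel will not suffice alone.

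Third, she should put identical calls through both exome releases and report 100 × (new removed − old removed) / old removed. Tabulating the gain by variant type, and by formerly absent versus formerly below threshold, will show where the old annotation fell short.

Fourth, she should check highly recurrent survivors and her shortlist against any further local resource.

Fifth, she should audit what was dropped, as it is not all necessarily germline. Alleles common only in gnomAD's exomes call for a look at quality flags and allele numbers. If normals of matching ancestry exist, she should process them the same way and compare classifications. This matters most if missing a real mutation would be costly.

Last, she should find the share of each candidate's carriers with allele fractions of 40–60%, and flag shares above half as possibly germline. A substantial part of the list may still be flagged. Her report should state that somatic status can be confirmed only with matched normal tissue.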